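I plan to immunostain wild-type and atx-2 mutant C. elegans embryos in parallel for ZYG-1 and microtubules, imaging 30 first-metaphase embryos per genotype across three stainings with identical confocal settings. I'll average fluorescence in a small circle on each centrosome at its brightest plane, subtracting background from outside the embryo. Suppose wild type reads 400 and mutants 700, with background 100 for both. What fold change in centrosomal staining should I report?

Let's start with the arithmetic. After subtracting background, we have 300 for wild type and 600 for the mutant. Now we can ask whether anything besides centrosomal ZYG-1 could supply that extra 300.

ATX-2 loss could alter cell cycle timing, and centrosomal ZYG-1 varies through the cycle. But we are matching embryos by mitotic stage, so a slower cycle doesn't put us at the wrong point. We would need a consistent staging error spanning a twofold change, which is unlikely within first metaphase. If a delay allows more ZYG-1 to accumulate, that is still a real difference at metaphase.

Next we follow the handling. Assuming the usual freeze-crack and methanol fixation, we open the eggshell, extract some soluble protein and leave some antibody bound in the cytoplasm. Background from the slide doesn't remove that cytoplasmic signal. If it contributed an illustrative 100 units in both genotypes, the centrosome-specific ratio would be 500/200, or 2.5, so a shared contribution makes our estimate conservative. To erase the difference, mutant cytoplasm would have to be brighter by the entire net wild-type centrosome signal. That is unlikely and would be obvious in the images. Uneven cracking should mostly add scatter across parallel stainings.

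Finally, the tubulin label is bright at centrosomes, so bleed-through or a cross-reacting secondary could turn a microtubule difference into apparent ZYG-1. With well-separated dyes and species-specific secondaries, leakage should be small, and nothing here suggests it could account for half the net mutant signal.

We should therefore report (700 − 100)/(400 − 100) = 2.0, a twofold increase in centrosomal ZYG-1 staining at first metaphase, stating that background was measured outside the embryo.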